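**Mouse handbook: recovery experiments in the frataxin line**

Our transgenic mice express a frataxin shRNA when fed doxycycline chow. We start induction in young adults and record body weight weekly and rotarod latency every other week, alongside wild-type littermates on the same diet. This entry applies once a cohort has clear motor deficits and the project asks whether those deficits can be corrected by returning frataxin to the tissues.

1. **Keep doxycycline unchanged, and compare an shRNA-resistant frataxin vector with empty vector.** Doxycycline inhibits mitochondrial translation and may harm deficient mice at a dose their littermates tolerate. Stopping it could therefore help without restoring frataxin. Even a genotype × withdrawal interaction cannot separate these explanations.
2. **Recode the cDNA with synonymous changes at the hairpin's target.** Otherwise the transgene will be silenced too. Choose an AAV capsid that reaches the affected neurons.
3. **Pilot several doses, aiming for near-normal expression.** Intravenous AAV8 at a dose sufficient for the brain can drive cardiac frataxin to some twenty times normal and be lethal, while lower doses may do little.
4. **Randomize symptomatic mice, balancing rotarod scores.** Unequal starting severity can mimic a treatment effect.
5. **Add four reference groups.** Withdrawn mice show what stopping the drug achieves, medicated wild types show its general effects, uninduced transgenics provide the line's baseline, and healthy mice given vector reveal toxicity.
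6. **Follow weight and rotarod for about twelve weeks.** Collect nervous tissue, heart and muscle at baseline, in early recovery and at the end. Measure frataxin, a downstream marker and neuron numbers. Protein can remain low for months after withdrawal, and organs recover unevenly.
7. **Read the two injected knockdown groups first.** A vector benefit under doxycycline supports rescue by frataxin. Improvement confined to withdrawal, particularly before protein rises, suggests a drug contribution.
8. **Investigate a failed rescue before interpreting it.** Missed cells, overexpression and earlier neuron death can each hide a benefit.

The evidence for selective drug harm is limited, other labs report mixed results, and small frataxin gains might be enough for recovery. Check locally by comparing medicated and plain chow in mice made deficient by another route. If you only need to know whether the induced syndrome reverses, withdrawal is sufficient.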